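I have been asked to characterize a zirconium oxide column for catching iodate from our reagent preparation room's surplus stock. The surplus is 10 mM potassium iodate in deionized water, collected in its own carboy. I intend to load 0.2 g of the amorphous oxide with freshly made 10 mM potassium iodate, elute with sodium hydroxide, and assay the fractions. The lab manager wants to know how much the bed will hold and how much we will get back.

Is my test solution a fair one? Concentrated pure iodate misleads when it stands in for something like 1 mM iodate with sulfate. It then exaggerates capacity and can leave a residue that the working column usually would not have. But our carboy holds 10 mM iodate and water, so I am already testing the service feed. Adding sulfate would only make the test less representative.

I will load until the effluent settles at the feed concentration, rinse with about 15 mL of deionized water, and elute with 0.1 M NaOH until release is negligible. Bound iodate is what I fed, less what appears in the effluent and rinse. Eluted iodate divided by that amount is my recovery.

I should expect something like 10 to 20 percent to stay behind, and I can confirm it by measuring iodine on the solid. The reason for that residue is unsettled, but it will be there in service too and belongs in the manager's estimate. I am going ahead with the pure solution as planned.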